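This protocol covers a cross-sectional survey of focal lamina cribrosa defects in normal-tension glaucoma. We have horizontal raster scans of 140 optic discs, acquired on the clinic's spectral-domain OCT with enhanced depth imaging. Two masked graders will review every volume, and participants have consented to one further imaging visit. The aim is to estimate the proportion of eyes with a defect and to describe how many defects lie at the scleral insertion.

Graders usually accept a gap that spans adjacent B-scans, shows en face, and has no vessel over it, but a birefringence artifact can meet all three criteria. Collagen in the sclera changes the polarization of the light, and conventional OCT misses the component that no longer matches the reference. The resulting upright dark band resembles disinsertion and inflates prevalence. Marginal gaps will therefore remain provisional until tested as follows.

**Acquisition.** Flagged eyes will receive a dense volume scan on an instrument confirmed to record two orthogonal polarization channels, with reference powers balanced. A swept-source specification alone will not qualify.

**Reconstruction.** The complex signals will yield a polarization-dependent volume, |E1 + E2|², and a polarization-independent volume, |E1|² + |E2|². Where shadows obscure the lamina, both will be converted to attenuation by μ = ln(1 + I/S)/(2Δ), with I the pixel's linear intensity, S the total intensity beneath it, and Δ the axial pixel spacing. That conversion does not correct for birefringence.

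**Adjudication.** Graders must identify the original gap in the dependent volume before opening its partner, so that slice mismatch cannot pass for disappearance. The same slice in the independent volume then determines the grade. Restored tissue signal means artifact, whereas a persistent gap without shadowing counts as structural. Paired en face images will be used to verify each decision. Gaps that cannot be relocated or rescanned will remain unresolved.

**Reporting.** We will name both devices and tabulate central holes separately, since the artifact has not been shown to imitate them. Unresolved marginal gaps will be described as suggestive of a focal defect, with birefringence artifact not excluded, and prevalence will be calculated with and without them. We expect most gaps to persist. However, evidence on the artifact's frequency is sparse and it may differ between instruments, so we will report our own fraction with a confidence interval and apply no external adjustment.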